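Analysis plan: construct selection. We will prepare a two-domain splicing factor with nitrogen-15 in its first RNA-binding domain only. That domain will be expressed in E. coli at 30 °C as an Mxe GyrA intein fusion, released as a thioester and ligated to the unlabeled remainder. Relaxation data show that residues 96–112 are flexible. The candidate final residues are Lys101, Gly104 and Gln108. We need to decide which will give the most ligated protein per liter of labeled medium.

A quick ranking by published cleavage efficiency would wrongly discard Gly104. Junctions ending in Lys, Arg or Gln can lose nearly half their material to hydrolysis before harvest, whereas glycine tends to survive and still thiolyzes usefully. We will therefore start with Gly104, cleaving in 200 mM MESNA, pH 7.4, for at least 12 hours at room temperature. Constructs will be scored as fusion expressed × fraction intact × fraction thiolyzed × fraction ligated. Because experience differs among laboratories, an unlabeled pilot must confirm this choice, with Lys101 held in reserve.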